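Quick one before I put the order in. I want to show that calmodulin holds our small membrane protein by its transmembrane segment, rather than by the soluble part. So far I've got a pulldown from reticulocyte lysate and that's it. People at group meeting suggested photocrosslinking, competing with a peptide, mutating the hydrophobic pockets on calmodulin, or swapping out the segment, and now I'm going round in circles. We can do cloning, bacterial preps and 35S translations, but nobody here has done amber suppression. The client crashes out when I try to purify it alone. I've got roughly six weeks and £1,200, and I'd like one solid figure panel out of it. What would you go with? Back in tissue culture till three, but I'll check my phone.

I'd swap the segment and use your existing pulldown with 35S translations. It needs no purified client, fits your budget, and can show that the segment is both necessary and sufficient.

Make five constructs: wild type, a segment deletion, a version with three or four central hydrophobic residues changed to aspartate, a soluble carrier such as GFP, and that carrier with your segment attached. Avoid arginine substitutions, since calmodulin likes basic, hydrophobic helices. Leave the native flanks out of the transplant, and check that every construct retains enough methionines to see.

Translate 25 µl of each without microsomes for 30 to 60 minutes at 30°C. If your bait is recombinant calmodulin, add about 1 µM from the start so it catches the client before it aggregates. Spin out aggregates, keep a 10% input, and pull down for an hour at 4°C. Wash without detergent, which competes for hydrophobic segments, and keep your current calcium conditions. Nuclease-treated lysate usually contains EGTA, so allow for that. Include wild type with bare beads and with 2 to 5 mM EGTA.

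The panel is input and bound lanes, with percentage recovery from three independent experiments underneath. You want binding lost with the deletion and polar mutant, and gained by the carrier. Check that each stays soluble, since precipitation can mimic either result. Allow two weeks for cloning, one for a pilot and two for repeats, leaving one spare. Order the label to arrive for the pilot.

A lysate pulldown can't exclude a bridging protein. If you need evidence of direct contact, try about 250 µM DSS on translations diluted into amine-free buffer, and look for an adduct roughly 17 kDa larger that comes down with calmodulin. Photocrosslinking would locate the contact better, but is too much to establish in six weeks. Peptide competition and pocket mutants mainly tell you which surface of calmodulin is involved, so save those for later.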